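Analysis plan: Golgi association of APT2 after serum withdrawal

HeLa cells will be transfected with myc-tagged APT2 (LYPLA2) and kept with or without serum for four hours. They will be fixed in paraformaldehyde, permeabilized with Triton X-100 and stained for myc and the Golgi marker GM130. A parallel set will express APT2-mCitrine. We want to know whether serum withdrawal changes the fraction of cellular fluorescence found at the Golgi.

Standard staining suits this experiment. The concern in this protein family applies to APT1, for which Triton can miss the endogenous protein and mCitrine causes a Golgi and plasma membrane pattern, with results varying by laboratory. Our protein is overexpressed APT2, which appears at the Golgi and plasma membrane with either a small tag or mCitrine.

We will therefore use Triton as planned. For each cell, we will subtract background, divide the APT2 signal within the GM130 mask by the whole-cell signal, and compare conditions across independent transfections.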